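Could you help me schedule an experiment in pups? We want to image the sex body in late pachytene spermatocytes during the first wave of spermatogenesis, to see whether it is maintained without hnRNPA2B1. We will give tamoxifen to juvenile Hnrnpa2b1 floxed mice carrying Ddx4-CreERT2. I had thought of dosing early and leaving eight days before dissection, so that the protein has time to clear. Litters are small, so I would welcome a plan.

Shorten the wait, because deficient spermatocytes die rapidly in juveniles too. Adults are best collected two days after dosing, when most spermatocytes lack the protein. By day 6, apoptosis has removed nearly all late pachytene cells, and remaining pachytene cells are mostly positive. These may have escaped deletion, or may be deleted cells still holding protein.

Time dosing so that controls have reached late pachytene by day 2. Count target cells and score protein loss by stage on days 0, 2, 4 and 6, including tamoxifen-treated littermates. Image at the earliest point with enough late pachytene cells, most of them depleted.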